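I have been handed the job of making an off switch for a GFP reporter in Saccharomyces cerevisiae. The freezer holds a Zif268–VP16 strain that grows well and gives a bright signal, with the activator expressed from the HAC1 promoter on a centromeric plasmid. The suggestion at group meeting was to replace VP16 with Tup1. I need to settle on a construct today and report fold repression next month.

I will build the repressor on TetR, fused through a nuclear localisation linker to Tup1, and put four tet operators in the reporter promoter. Our healthy activator tells me little, because Zif268–Tup1 can prevent pickable colonies even at this moderate expression. Its nine-base site occurs by chance dozens of times in the genome, so it probably silences essential genes. TetR's 19-base operator is far rarer, and its fusions repress while allowing normal growth. The growth evidence is only qualitative, so I will check for colonies by day three against an empty vector.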